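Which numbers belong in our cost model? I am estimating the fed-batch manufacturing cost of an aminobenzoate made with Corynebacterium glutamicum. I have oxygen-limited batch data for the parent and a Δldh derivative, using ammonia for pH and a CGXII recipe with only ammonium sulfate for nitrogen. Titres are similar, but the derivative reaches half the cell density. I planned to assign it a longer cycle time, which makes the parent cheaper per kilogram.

Rerun both strains with and without 5 g/L filter-sterilised urea before assigning that penalty, using replicates and equal stirring, aeration and volume. What looks like a fixed NAD+ regeneration defect can largely disappear with urea, although the evidence is limited enough that you must check your own strain. Titre divided by dry biomass is already double for your derivative, so it could prove cheaper. If growth recovers, run both in urea-containing fed-batch and cost their measured titre, yield and volumetric productivity. Expect less than a twofold advantage.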